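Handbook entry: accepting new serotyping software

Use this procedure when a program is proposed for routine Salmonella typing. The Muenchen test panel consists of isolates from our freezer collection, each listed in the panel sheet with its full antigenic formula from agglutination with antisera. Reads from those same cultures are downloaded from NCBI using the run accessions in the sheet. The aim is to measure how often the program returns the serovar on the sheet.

1. Note the origin of the reference names in the test record, because it determines how much preparation is needed. When names are copied from NCBI Pathogen Detection's stored SeqSero2 calls, about one Muenchen genome in twenty types differently on a local run of its assembly, usually as Valdosta. Such panels need retyping before they are used to judge software. Here the names come from antisera and NCBI supplies only reads, so its stored calls never enter the score. Use the sheet as it stands.

2. Write down the acceptance threshold before running anything. Fixing it in advance prevents the result from influencing the standard.

3. Download the reads by accession and match each file to its isolate number. This keeps every sequence paired with the serology of the same culture.

4. Apply the routine checks for coverage, read quality and contamination, and assemble the reads if the program requires it. Record exclusions now, so that poor input is not mistaken for poor software and samples are not dropped after their answers are known.

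5. Run the program with the settings intended for daily use. Record its version and database release, since the approval will apply to that configuration.

6. Classify each output as matching, different, ambiguous or missing. Divide the matches by the number of isolates tested, and give a 95% confidence interval. Keep ambiguous and missing answers in the denominator, because they also leave an isolate untyped in practice.

7. Review mismatches in the normal way, by checking sample identity and comparing the predicted antigens with the recorded formula. This shows which antigen is responsible and whether an agglutination is worth repeating.

8. Report the figure as agreement with conventional serotyping for Muenchen, which is what this panel measures. If it meets the threshold, pass the program on this panel.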